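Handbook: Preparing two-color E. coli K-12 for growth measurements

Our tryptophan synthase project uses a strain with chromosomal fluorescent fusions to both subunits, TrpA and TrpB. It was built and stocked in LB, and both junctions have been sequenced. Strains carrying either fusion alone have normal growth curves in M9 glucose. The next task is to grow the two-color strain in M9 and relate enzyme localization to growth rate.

Establish that the finished strain makes its own tryptophan before collecting data. An assembly may tolerate either tag and fail with both, and LB would hide that failure.

Choosing termini away from known contacts does not settle the matter. In budding yeast, individually harmless C-terminal tags on Arg2 and Arg5,6 can together cause arginine auxotrophy, although cleavage should leave Arg2's kinase partner untagged. That evidence comes from plates in one background, and the mechanism is inferred. Our pair may well work, as many do.

1. Collect the untagged strain, both single fusions and the double fusion in every background you will use. Which combination fails can change with genotype.
2. Wash the cells and adjust them to about OD 0.5. Washing removes nutrients carried over from LB.
3. Spot tenfold dilutions on LB, M9 glucose, and M9 glucose with tryptophan. If only the double fusion fails on M9 and tryptophan rescues it, the combination impairs this pathway.
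4. If only a complete amino acid mixture rescues growth, omit each component in turn, then confirm that the required ones suffice together. The strain may have several requirements.
5. Grow a small liquid M9 culture and calculate doublings as log2(final OD / starting OD). Redilute into fresh M9 and check that growth continues, because reserves might support one or two doublings.
6. Repeat with independently constructed isolates, since a stray mutation could produce the same phenotype.
7. If the pair fails, image the single fusions separately, or move or replace a tag and repeat these steps. Adding tryptophan yields cells, but the defect remains and tryptophan represses the operon we want to observe.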